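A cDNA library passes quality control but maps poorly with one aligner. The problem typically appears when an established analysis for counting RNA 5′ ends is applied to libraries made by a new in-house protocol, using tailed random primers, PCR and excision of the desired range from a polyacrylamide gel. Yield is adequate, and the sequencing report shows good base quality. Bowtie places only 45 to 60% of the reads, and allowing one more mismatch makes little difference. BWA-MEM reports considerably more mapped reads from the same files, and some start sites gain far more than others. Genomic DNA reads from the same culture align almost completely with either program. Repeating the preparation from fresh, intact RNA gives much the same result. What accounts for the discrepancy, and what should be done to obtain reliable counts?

The likeliest cause is short inserts, with reads running into the primer tail or adapter. These can be abundant even when the gel cut should exclude them. Bowtie aligns end to end and rejects these reads, whereas BWA-MEM soft clips the extra sequence. Start sites yielding short inserts therefore gain most.

Confirm this by checking that the clipped 3′ sequence matches the tail. Trim it with cutadapt, along with the adjacent random-primed bases, which often contain mismatches, and realign reads of at least 14 to 16 nt, raising that minimum if shuffled reads often align. Alternatively, match progressively shorter 5′ prefixes exactly, down to the same minimum.

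Reprocess every sample identically, count unique alignments with unclipped 5′ ends, and check known start sites. Count adapter-confirmed short inserts separately from full-length reads, since they may reflect abortive transcription, although random priming also shortens inserts. Simply switching to BWA-MEM is insufficient, because its defaults miss matches under 30 bases. For future libraries, cut higher on the gel unless short RNAs matter, but still check for adapter.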